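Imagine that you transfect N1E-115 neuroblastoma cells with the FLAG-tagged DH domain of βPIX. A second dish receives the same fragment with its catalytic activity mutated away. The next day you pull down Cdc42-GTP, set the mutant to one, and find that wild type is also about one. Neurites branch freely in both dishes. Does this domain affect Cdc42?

You cannot tell yet, because setting the mutant to one erased any effect the fragments share. And they have reason to share one. The DH domain is also where active non-muscle myosin II grips and inhibits Dbl-family exchange factors. Flood a cell with that domain, working or dead, and you may crowd the native enzymes off their inhibitor.

The dish that matters most is therefore the missing one, with the tag alone. Calculate active over total Cdc42 and set that dish to one. Keep expression, serum and timing matched, and measure Rac1 too. If both fragments rise equally, suspect something other than catalysis.

Then precipitate native βPIX through an epitope outside its DH domain, and ask whether each unit brings down less myosin IIB. Since active Cdc42 can break this complex too, apparently through PAK1, see whether the loss survives dominant negative PAK1.

Support for this model is narrow and not all groups agree, so test it in your cells. Before calling any dead fragment inert, ask whether it binds an inhibitor.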